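Anyone engineering cells to express a protein would assume that the good clones contain more of it. Yet with CRY1, a clock protein that represses its own production, working clones can contain less than the parental cells, possibly through feedback. Screen for extra protein and you discard them, although they repress their targets strongly.

An entry test modelled on the expected success fails every real case that looks different, and the survivors then seem to confirm the expectation. Try that thought on a tumor.

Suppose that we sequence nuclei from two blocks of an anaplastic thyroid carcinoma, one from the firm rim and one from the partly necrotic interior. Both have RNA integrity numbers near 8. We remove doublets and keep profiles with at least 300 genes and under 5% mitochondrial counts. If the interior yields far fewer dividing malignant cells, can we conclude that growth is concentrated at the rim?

Our entry test expects a good nucleus to carry almost no mitochondrial RNA, just as the screen expected a good clone to carry extra protein. The biology differs, but again there is a real class that fails. Tissue dying inside the patient can give mitochondria-rich profiles with sound RNA, and these can include much of the malignant population, even highly proliferative cells. The interior could lose most of its nuclei, so our filter might manufacture the whole contrast.

Before concluding anything, raise the ceiling to about 50%, a working value with limited validation. Subcluster the mitochondria-rich nuclei and examine lineage, proliferation and inferred copy number. Then stain adjacent sections for cleaved caspase-3, which reveals death without any nuclear isolation. Keep the supported populations, drop low-complexity clusters with no lineage, and compare rim with interior both with and without the recovered nuclei.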